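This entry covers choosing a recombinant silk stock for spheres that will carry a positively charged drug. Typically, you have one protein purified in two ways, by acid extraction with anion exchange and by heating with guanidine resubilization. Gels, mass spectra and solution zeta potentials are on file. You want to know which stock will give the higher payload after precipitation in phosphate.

The usual first choice is the more negative stock, but assembly can reverse that order.

1. Prepare both sphere types and measure their zeta potential in 10 mM NaCl. Guanidine-free acid silk can end up twice as negative.
2. Choose by overnight drug depletion per milligram of spheres. Acid silk may bind about two-thirds more doxorubicin, but evidence is sparse.
3. If small, smooth particles matter more, precipitate the stock, redissolve it in 6 M guanidine thiocyanate and dialyze. Repeat both measurements, because only size and appearance are known to converge.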